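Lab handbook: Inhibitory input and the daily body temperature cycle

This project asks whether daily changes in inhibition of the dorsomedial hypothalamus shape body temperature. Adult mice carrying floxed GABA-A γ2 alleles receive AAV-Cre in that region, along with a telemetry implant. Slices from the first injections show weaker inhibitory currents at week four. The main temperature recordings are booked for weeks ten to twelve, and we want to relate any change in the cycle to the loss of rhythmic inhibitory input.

The week-four slices cannot tell you what is present at week twelve. In the paraventricular hypothalamus, adult γ2 deletion can resemble clean disinhibition at first, then kill neurons by weeks eight to twelve. That evidence is largely qualitative and limited to one subunit in one nucleus, so establish the time course here.

1. Write down what a dorsomedial lesion would do to temperature. Cell loss is a candidate mechanism, and you need to recognize its signature. Healthy developmental knockouts do not exclude it, because they may compensate.

2. Reserve mice for histology at weeks four, eight and twelve. This step matters most. Stain for cleaved caspase-3 and count neurons independently of the viral reporter, because recordings sample only survivors. Include Cre-injected wild types to reveal vector toxicity.

3. Start telemetry before injection and compare the onset of any change with the onset of degeneration. Dead neurons and living, unresponsive neurons can both flatten a cycle.

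4. Test the rhythm by replacing γ2. Combine the floxed alleles with a Rosa26 lox-stop-lox γ2 knock-in, so that Cre removes the native gene and switches on a constant copy. This aims to remove the daily variation while preserving inhibition. Inject adults, since developmental replacement can hide the effect.

5. Validate the replacement. Protein should be near normal and constant across four times of day, inhibitory currents should persist without a day–night difference, and neurons should survive through the endpoint. Otherwise you have changed more than timing.

6. To separate responsiveness from mean activity, clamp activity low with Kir2.1 and high with NaChBac in separate groups. Check survival in each, since chronic excitation is not always lethal. Compare c-Fos after fasting and after two hours of refeeding, first confirming that controls respond in this region. A defect shared by both clamps points toward lost responsiveness.

Wherever neurons die, do not attribute the temperature phenotype specifically to altered signaling.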